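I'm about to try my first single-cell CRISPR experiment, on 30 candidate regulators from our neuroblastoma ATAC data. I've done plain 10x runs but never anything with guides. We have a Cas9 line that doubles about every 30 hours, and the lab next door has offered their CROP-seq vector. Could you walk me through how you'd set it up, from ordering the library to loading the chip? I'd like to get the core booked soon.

I'd book the core for about ten weeks out. Order an oligo pool with four guides per gene, ten non-targeting controls and a few positive controls with known expression effects, roughly 135 altogether. Sequence the borrowed vector first, and check that its selection marker differs from your Cas9 line's. Clone by Gibson assembly, keep at least 500 colonies per guide, and sequence the pool to check evenness. Meanwhile, confirm that a test guide gives over 70% editing.

Titre the virus on your own cells, then do two independent infections of two million cells each at 10 to 20% transduction, so most infected cells carry one guide. Select from 48 hours, maintain 1,000 cells per guide, and provisionally harvest around day 5, freezing spare cells. Expression changes can fade within a week if knockouts compensate or are outgrown, even for non-essential genes. This varies between systems, so first test two or three control guides by qPCR at days 3, 5, 7 and 10, and take the earliest day with a clear response and complete selection. Lean early if DepMap suggests your candidates are essential.

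Aim for 300 to 500 usable cells per gene. Allowing for doublets and unassigned guides, that means recovering about 25,000 to 30,000 cells over two to four lanes, depending on chemistry. Load strained cells above 85% viability, keeping infections in separate lanes.

Standard 3' chemistry works because CROP-seq puts the guide in a polyadenylated transcript, though 5' direct capture is good if your core already runs it. With 3', ask them to save the amplified cDNA for a guide enrichment PCR, or many cells will go unassigned.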